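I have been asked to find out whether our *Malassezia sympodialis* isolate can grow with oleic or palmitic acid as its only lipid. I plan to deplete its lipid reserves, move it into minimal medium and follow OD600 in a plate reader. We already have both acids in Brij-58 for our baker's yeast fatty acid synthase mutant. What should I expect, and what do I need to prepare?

Those stocks could give me a false negative. Starved *Malassezia* in minimal medium can fail to grow on usable fatty acids supplied in Brij-58, for unknown reasons. In reference strains of *M. furfur* and *M. pachydermatis*, 1% Tergitol NP-40 supports growth with either acid and none by itself. Evidence against Brij is thin beyond *M. furfur* on oleic acid, so for my species it is a risk to check, and Tergitol is the first thing to try.

1. I will suspend colonies from modified Dixon medium (mDixon) in water, leaving out Tween because it contains mixed fatty acids.
2. As a workable starvation, I will shake about 5 million cells/ml for three days at 33°C and 180 rpm in glucose, ammonium nitrate and salts, without lipid or detergent.
3. I will make each acid at 10 mM in 10% Tergitol, warm and filter it, and rewarm the palmitic stock before use.
4. Tenfold dilution into minimal medium will give 1 mM acid and 1% Tergitol. My plate also needs mDixon wells, cell-free blanks for every supplement, and cells in Tergitol alone to reveal growth on carried-over lipid.
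5. I will read OD600 hourly for 72 hours at 33°C, subtract the blanks and confirm growth microscopically, since palmitic acid partly aggregates. Only growth above the carrier-only control counts.

Before trusting a negative, I will compare 1% Brij-58, 1% Tergitol and no detergent, each with and without 1 mM oleic acid, alongside mDixon. Growth without lipid calls for more washing or starvation. If only mDixon works, I will try palmitic acid or 2 g/l ox bile in Tergitol, or a richer basal medium. If mDixon fails too, I will replace the inoculum.

I will make fresh Tergitol stocks and fit that comparison onto the first plate.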